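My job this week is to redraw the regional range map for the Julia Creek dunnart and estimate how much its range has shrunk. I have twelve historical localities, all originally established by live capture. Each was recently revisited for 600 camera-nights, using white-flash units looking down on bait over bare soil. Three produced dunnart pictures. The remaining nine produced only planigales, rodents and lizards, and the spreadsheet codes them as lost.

Any contraction I calculate depends on those nine being real losses. The old records came from traps and the new ones from cameras, and this camera arrangement can detect the species only about a tenth as often per night. Pictures of other animals cannot tell me whether dunnarts would walk under the lens.

As a rough guide, I can take p as one detection per 2,000 camera-nights at an occupied site. Then P = 1 − (1 − p)^600 is about a quarter. I would expect about three positive localities out of twelve even if none had been lost. I cannot map a decline from that.

Here is what I will do instead.

First, I will check the rate, because the evidence is narrow and other groups' findings are mixed. If there are no matching data from occupied sites, I will ask for cameras and box traps to be alternated at the three confirmed localities, with camera bait removed during trapping.

Second, I will divide independent detections by working nights for each method, treating pictures as separate events only after a ten-minute gap, and recompute P for each locality.

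Third, I will carry the counts' Poisson confidence limits through the formula and rerun it with ambiguous pictures counted. It assumes constant, independent detection, so repeat visitors and sparse or patchy populations will make it too hopeful.

Fourth, I will size the resurvey using n = ln(1 − C)/ln(1 − p), where C is the detection probability I want. At roughly one capture per 200 box-trap-nights, 99% takes about 900 nights. I will propose repeated seven-night sessions across each locality in the cool, dry season, using 100 traps at 50 m spacing with peanut butter and bacon.

Fifth, I will ask about rat numbers. Limited observations suggest that cameras can do better when rats saturate the traps.

For now, the map will show three localities as confirmed and nine as unresolved, each with its P, and I will give no figure for range loss.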